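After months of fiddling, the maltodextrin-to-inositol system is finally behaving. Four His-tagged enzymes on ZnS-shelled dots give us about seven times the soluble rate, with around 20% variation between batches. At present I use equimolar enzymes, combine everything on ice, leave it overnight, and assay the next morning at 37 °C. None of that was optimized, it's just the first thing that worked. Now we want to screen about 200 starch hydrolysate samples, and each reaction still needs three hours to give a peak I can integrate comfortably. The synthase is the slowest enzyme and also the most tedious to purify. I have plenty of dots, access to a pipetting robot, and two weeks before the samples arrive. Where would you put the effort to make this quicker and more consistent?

I'd put most of the effort into the enzyme ratio and order of addition, then make one pooled batch for the whole screen. Equimolar loading probably leaves the synthase limiting while the other three have capacity to spare.

1. Start purifying synthase now, and pool it. Budget for about 600 reactions to cover duplicates, controls and optimization. Dose every enzyme by measured activity, which should remove some batch variation.

2. Have the robot add the enzymes to the dots in pathway order, ten minutes apart. Multimeric enzymes cross-link dots quickly, so order probably sets their neighbors, and this can raise flux without more synthase. Also try adding a quarter of the dots before each enzyme, since fresh surface may capture more. The gain isn't universal, so compare both with your present method in triplicate and keep the fastest.

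3. Use the rest of the first week to hold synthase constant and try the other three at one, one half and one quarter of their present amounts. Cross that with half, one, two and four times the dots, since extra dots add room and tend to build larger, faster clusters. Then try the best composition with two and four times the synthase, shrinking the reaction volume to pay for it.

4. Test the winner, unshaken, at 37, 45 and 50 °C, going higher if the enzymes are thermophilic. Judge by product at one hour. Check magnesium and phosphate, and try 0.5 mM NAD if you don't already add it, since the synthase needs it as a catalytic cofactor.

5. Compare one hour of assembly with overnight, but keep overnight if it suits your schedule. More usefully, see whether assembled aliquots survive flash freezing in 10% glycerol. If they don't, freeze single-use aliquots of each enzyme and assemble in a fixed order on a fixed timetable.

6. Spend the second week rehearsing full plates on three separate days, aiming for under 10% variation. Use a real hydrolysate if possible, because chain length affects conversion and sample sugars may crowd your peak. Include a reference maltodextrin on every plate, no-enzyme blanks and an internal standard, and quench at a fixed time.

If you still need three hours, try a larger injection or less dilution before spending more synthase. The incubations run in parallel anyway, so chromatography may be the real bottleneck: 400 ten-minute injections take nearly three days.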